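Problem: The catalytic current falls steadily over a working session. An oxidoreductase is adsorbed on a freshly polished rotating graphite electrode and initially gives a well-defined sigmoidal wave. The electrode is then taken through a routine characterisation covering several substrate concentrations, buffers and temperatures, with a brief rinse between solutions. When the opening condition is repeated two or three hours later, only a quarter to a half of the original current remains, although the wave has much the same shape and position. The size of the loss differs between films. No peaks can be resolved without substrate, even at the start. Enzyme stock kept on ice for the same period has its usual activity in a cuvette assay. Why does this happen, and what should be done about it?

This is most likely ordinary film loss, in which enzyme gradually desorbs or unfolds on the graphite. An unchanged wave shape and position mean that fewer molecules are working, while the survivors behave normally. The missing nonturnover peaks simply indicate low coverage, so you cannot measure the loss that way.

Three contributions are worth considering:

1. Desorption is the likeliest, encouraged by rotation, rinsing and high ionic strength. Exchange solutions without letting the film dry, and rotate only as fast as necessary. For an acidic protein, try polymyxin or neomycin as a coadsorbate, also including it in the cell solution.
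2. Warm or extreme pH steps, which stock on ice never experiences, can inactivate adsorbed enzyme. Even an acidic buffer that is harmless in solution may do so permanently, probably by distorting the protein on the surface. Work cooler, and put acidic or harsh conditions last or on separate films.
3. Turnover or extreme potentials may cause damage. Narrow the scan window, limit time under turnover, and exclude oxygen unless it is the substrate, since graphite reduces it to peroxide at low potentials.

To distinguish them, follow one fresh film under the opening condition for half an hour, then try several rinses, a rest without turnover, a warm excursion and finally your most acidic buffer. Stepwise drops on rinsing implicate handling, slower loss at rest implicates turnover or potential, and a drop after warming implicates temperature. A drop after acid that exceeds the rinsing loss and persists back in the opening buffer implicates pH.

Some loss will remain, so design the experiment around it. Let each film settle, then bracket every one or two measurements with a standard condition. Divide each current by the standard interpolated to that time, using an exponential if the decay supports it. Vary the order of substrate concentrations and repeat on at least three films, since an ascending series on a decaying film underestimates the Michaelis constant.

Your existing wave shapes and potentials are probably usable, but amplitude comparisons need repeating, and absolute turnover numbers remain unavailable without coverage. If decay is too fast to correct, use one film per short series, or attach the enzyme covalently through a pyrene succinimidyl ester.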